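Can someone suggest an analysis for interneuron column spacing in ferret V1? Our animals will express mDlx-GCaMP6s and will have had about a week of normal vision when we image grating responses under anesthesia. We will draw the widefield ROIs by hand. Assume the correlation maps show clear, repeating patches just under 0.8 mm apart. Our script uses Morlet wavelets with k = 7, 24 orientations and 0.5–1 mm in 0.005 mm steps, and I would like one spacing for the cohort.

Most people would start by running that script and averaging the best wavelengths, and for your animals that is the right choice.

The fit does mislead in a closely related case. At or just before eye opening, evoked interneuron maps show widespread correlation, yet still return a respectable spacing. It resembles the roughly 0.9 mm obtained by filling the ROI with a constant, so it cannot be taken as a distance between columns.

Your ferrets will have been seeing for about a week, and their maps have clear patches repeating at just under 0.8 mm. With the settings you list, such maps are known to separate from the uniform value. You can therefore go through the ordinary steps:

1. Draw each ROI and filter the responses with a broad band, such as 0.05–3.2 mm. Resist narrowing it to tidy the pictures, since that can impose a periodicity of its own.
2. Place a grid of seeds in the ROI, and correlate each seed's responses with those of every other pixel to make its map.
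3. Plot correlation as a function of distance to accompany your example maps. With patches like yours, expect a distinctly nonlinear curve.
4. Fit every seed map with your existing settings: k = 7, all 24 orientations and the full 0.5–1 mm range at 0.005 mm resolution.
5. Average the winning wavelengths within each ferret. Then calculate the cohort mean and its confidence interval from those animal averages, because seeds from one cortex are not independent replicates.

At this stage, excitatory and inhibitory maps give similar spacings, so expect your value to sit near excitatory ones. Any direct comparison should acknowledge differences in animals, viral constructs and ROIs.

Put the duration of visual experience and the fit settings in your methods, show a representative map, and report the cohort mean as the column spacing.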